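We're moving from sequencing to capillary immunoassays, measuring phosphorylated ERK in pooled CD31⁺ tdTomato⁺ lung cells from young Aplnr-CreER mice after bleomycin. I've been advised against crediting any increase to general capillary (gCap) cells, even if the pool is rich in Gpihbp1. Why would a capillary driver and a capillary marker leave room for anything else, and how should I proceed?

Neither is exclusive to capillaries. In mouse lung, Aplnr-CreER labels mostly gCap cells plus a small arterial and venous minority, with tdTomato as with GFP, and the labeled venous cells express Gpihbp1 too. Your lysate pools their ERK with everything else.

Call the sample gCap-enriched Aplnr-lineage endothelium. Stain phosphorylated ERK in age- and treatment-matched reporter sections, identifying veins and arteries by anatomy with Slc6a2 and αSMA. For cleaner lysates, first try CD157⁻ and Kit-high gates, validating purity and yield. Credit the increase to the vessels where the staining rises.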